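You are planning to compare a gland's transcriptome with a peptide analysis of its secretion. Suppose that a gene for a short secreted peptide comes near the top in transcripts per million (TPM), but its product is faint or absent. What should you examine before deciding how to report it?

Examine where its reads align. Heavy coverage of a long 3′ untranslated region can give high TPM despite thin coding coverage, a pattern established in two ant venom genes. Divide mean depth in that region by mean coding depth, and compare with similarly built, well-expressed transcripts in the library. This reveals imbalance without explaining it. If the skew is gene-specific and correctly mapped, try ranking all candidates by coding depth, which may or may not track peptide better. Run a calibrated, targeted peptide assay before calling the product major or discarding it.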